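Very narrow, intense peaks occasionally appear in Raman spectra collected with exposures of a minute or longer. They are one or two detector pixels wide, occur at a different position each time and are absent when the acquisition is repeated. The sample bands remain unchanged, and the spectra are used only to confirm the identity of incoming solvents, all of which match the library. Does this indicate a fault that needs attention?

No, this does not indicate a fault. These are almost certainly cosmic ray spikes, produced when a high-energy particle strikes the detector and deposits charge in a pixel or two. They are narrower than real Raman bands, land at random and become more frequent with longer exposures, just as you describe. Your solvent identifications stand, and no service or recalibration is needed.

You can carry on as you are, but if you want cleaner records, any of these will do:

- Turn on cosmic ray rejection in the software, which usually compares repeated frames and discards anything appearing in only one.
- Split the exposure into three 20 second frames and take the median, since averaging only dilutes a spike.
- Try a shorter exposure, as most neat solvents give a good spectrum in a few seconds.

If a spike ever lands on an important band or lowers a match score, simply repeat the acquisition. A line in your procedure saying so will save questions from anyone reviewing the spectra.

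It would only be worth investigating if a spike kept returning at the same position, which suggests a hot pixel or a line from the room lights.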